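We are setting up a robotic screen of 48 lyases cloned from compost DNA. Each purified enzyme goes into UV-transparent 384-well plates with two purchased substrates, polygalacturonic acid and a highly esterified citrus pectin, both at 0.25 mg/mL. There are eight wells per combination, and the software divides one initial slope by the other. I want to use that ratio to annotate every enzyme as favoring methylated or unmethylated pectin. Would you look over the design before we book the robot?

Your ratio captures every difference between two bottles. Commercial pectins vary in chain length, which can predict lyase rates more strongly than methylation, so a fragmented citrus product could misclassify many enzymes at once. Eight wells add precision, but you still have only two substrates. I would reorganize the screen as follows.

1. Trade some replicates for about fifteen pectins. Keep polygalacturonic acid, include separate products of similar degree of methylation (DM), and omit rhamnogalacturonans, which have another backbone.

2. Obtain each apparent number-average molecular weight (Mn) by size-exclusion chromatography with pullulan standards. Flag broad or low-mass peaks.

3. Assay galacturonic acid (GalA) colorimetrically. Saponify, then express released methanol and acetate as mole percentages of GalA to get DM and degree of acetylation (DA).

4. Have the robot collect initial slopes at 235 nm with 0.5 mg/mL pectin and 1 mM calcium at pH 8.

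5. Convert predictors to z = (value − mean)/SD and fit rate = b0 + b1·zDM + b2·zDM² + b3·zMn + b4·zGalA + b5·zDA. Compare the size and methylation effects enzyme by enzyme, since the link with size is correlational and not universal. If you must shed a term, start with DA when it is below about 4%.

6. Verify that DM and Mn are not closely correlated, and repeat each fit with one pectin withheld at a time.

7. Give the enzymes a second run on three similarly long pectins near 0, 55 and 80% DM, spanning 0.01–2 mg/mL. Methylation often moves Km much more than Vmax, so your ratio could flatten or invert with concentration. Fit v = Vmax·S/(Km + S) and compare Km and Vmax/Km, keeping only the latter for unsaturated curves. A downturn may indicate calcium-induced thickening.

8. Graph rate against measured DM, showing Mn and concentration. Annotate a preference only where the size-adjusted result and kinetics agree. The annotation will not cover methyl group distribution.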